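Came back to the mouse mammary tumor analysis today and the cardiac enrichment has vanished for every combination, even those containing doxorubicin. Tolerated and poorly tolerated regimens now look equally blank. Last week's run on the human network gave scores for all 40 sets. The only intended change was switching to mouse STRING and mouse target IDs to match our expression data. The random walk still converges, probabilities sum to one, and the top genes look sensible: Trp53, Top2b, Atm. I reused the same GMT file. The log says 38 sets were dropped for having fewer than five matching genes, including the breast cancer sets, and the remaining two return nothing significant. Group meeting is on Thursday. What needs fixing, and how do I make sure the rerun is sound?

Your GMT almost certainly still contains human symbols (TP53, TOP2B, ATM), which don't match the mouse ones (Trp53, Top2b, Atm). The walk runs normally, but enrichment has almost nothing to score.

1. Confirm this by counting exact matches between GMT genes and network nodes. Expect almost none.
2. Convert the same 40 sets using MGI or Ensembl orthologues, recording how you handle one-to-many mappings. Changing case alone misses genes such as Trp53.
3. Check each set's retained size. Most genes should map, so inspect sets losing more than about 20%, plus the two that survived. Make the script stop on low coverage.
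4. Use the scored mouse genes as background, regenerate degree-matched nulls, clear cached results and redo the FDR correction across all sets.
5. Check that all drug targets map, then run one doxorubicin combination and one tolerated regimen. Doxorubicin should recover its cardiac signal. Then run everything and compare rankings with last week's, expecting broad agreement rather than identical scores.

If coverage is good but the signal stays absent, check the STRING confidence cutoff and connectivity around the cardiac genes. Your fallback for Thursday is to map the mouse expression data to human orthologues and use the working human network. Leave out the blank run, since it says nothing about cardiac safety.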